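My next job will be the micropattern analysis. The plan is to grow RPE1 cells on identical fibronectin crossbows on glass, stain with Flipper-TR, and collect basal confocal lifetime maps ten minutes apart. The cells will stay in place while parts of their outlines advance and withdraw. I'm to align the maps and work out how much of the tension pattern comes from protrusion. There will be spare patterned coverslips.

My first thought is periphery minus centre, but that could give me a positive answer with no protrusion at all. On glass, the outermost 1–2 µm reads high even after actin stops. I need to distinguish that rim from a broad gradient, which in migrating cells reaches more than 10 µm inward.

I'll begin with separate distance profiles for protruding and retracting segments, using 0.2 µm/min as the threshold. I shouldn't simply subtract one from the other. If these confined cells lack a distinct rear, that could erase a real gradient.

Their identical shapes give me a better reference. I'll treat the spare coverslips for 30 minutes with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, then image them with unchanged settings. After alignment, I'll average each condition at each position as Σ(nτ)/Σn, weighting arrival time τ by photon count n.

Then I'll subtract the arrested map from the untreated one. Some rim may survive, so I'll base my answer on the broad trend extending past it.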